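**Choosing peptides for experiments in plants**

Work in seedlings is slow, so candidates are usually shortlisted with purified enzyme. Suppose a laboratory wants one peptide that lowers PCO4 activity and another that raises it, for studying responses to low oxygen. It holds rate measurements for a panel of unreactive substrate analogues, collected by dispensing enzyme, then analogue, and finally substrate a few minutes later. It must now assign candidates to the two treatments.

These measurements cannot support that assignment, because the direction of an analogue's effect can depend on mixing order. A few minutes alone with a mimic can leave PCO4 several times faster than its matched control. The supposed activator may therefore inhibit when it arrives with substrate.

Classify the panel again by placing each analogue in the substrate solution and combining this with enzyme. Treat a six-minute preincubation of enzyme and analogue as a separate condition. For each order, include vehicle and unrelated peptide, fit the linear portion of every time course, and divide candidate rate by vehicle rate.

Select inhibitors from simultaneous addition, requiring a ratio below one by more than control scatter and a confirming dose-response in the same order. An increase confined to preincubation suggests priming and is weak grounds for an activator treatment. Compare it with unrelated peptides, which can raise rates modestly, and compare absolute rates with freshly diluted enzyme to see whether the analogue merely preserved activity. This behaviour is known only from purified enzyme, so effects in seedlings need their own test.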